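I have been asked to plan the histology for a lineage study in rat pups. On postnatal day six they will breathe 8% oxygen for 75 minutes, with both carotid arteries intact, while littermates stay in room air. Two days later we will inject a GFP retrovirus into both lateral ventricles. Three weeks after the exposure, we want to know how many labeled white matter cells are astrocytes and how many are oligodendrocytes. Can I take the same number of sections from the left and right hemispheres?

I would need unequal sampling if I expected one side to yield fewer cells. That happens when one carotid is occluded before the hypoxia. On this injection schedule, the injured hemisphere then holds fewer labeled cells than its partner, probably because it has lost some of the dividing progenitors that a retrovirus can label. For that design, I would measure the injured-to-contralateral count ratio and try enlarging the injured sample by its reciprocal.

Our pups keep both carotids, though. The two hemispheres get the same blood supply, the same low oxygen and the same injection. Nothing here would make one side lose more progenitors, lose more infected cells or receive less virus. Planning for equal left and right yields is correct, and the ordinary procedure will do.

1. I will inject the same volume into each ventricle, using one virus stock for exposed and room-air pups.
2. At the endpoint, I will take sections at a fixed interval through the same anatomical levels in every brain and outline the same white matter region on both sides.
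3. I will stain for GFP with GFAP for astrocytes and GST-pi for oligodendrocytes, then score coded slides. Faint and double-negative cells will get their own columns.
4. I will pool the two hemispheres within each pup, so that each animal contributes one value per measure.
5. I will report total labeled cells per section, with each fate as both a count and a fraction.

Any effect of the hypoxia itself will be read from the comparison with room-air littermates. Neither hemisphere needs extra tissue to match the other, so I am going ahead with equal numbers of sections from left and right.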